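When the means of seeing something also changes it, repetition reproduces the change.

A tagged protein fragment used to track prion aggregates in yeast can consistently hide a mutation's effect on their size. It possibly draws in proteins that help to split aggregates, making up for the mutant's defect.

Similarly, a genetic line used to light up fly neurons can apparently stunt their branches, perhaps through toxicity. Brain after brain shows shortened cells, because all share that line. Neither error is exposed by collecting more samples.

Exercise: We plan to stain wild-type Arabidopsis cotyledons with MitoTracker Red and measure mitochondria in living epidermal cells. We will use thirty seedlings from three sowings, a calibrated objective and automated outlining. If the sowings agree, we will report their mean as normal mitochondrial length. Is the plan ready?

Solution: One label is common to all samples, so whatever it does to living material will be invisible in comparisons among them. The dye matches the fragment or fly line, and the sowings match the repeated brains. Here the known error runs towards greater length, so the mean could overstate normality.

The plan needs changing. MitoTracker Red can make Arabidopsis mitochondria look larger and longer than genetic markers do, for unproven reasons, although it still detects strong treatment effects. Measure unstained seedlings stably expressing a matrix fluorescent protein, under matched lighting. As the fly case warns, genetic labels can also interfere, so confirm with an outer membrane reporter.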